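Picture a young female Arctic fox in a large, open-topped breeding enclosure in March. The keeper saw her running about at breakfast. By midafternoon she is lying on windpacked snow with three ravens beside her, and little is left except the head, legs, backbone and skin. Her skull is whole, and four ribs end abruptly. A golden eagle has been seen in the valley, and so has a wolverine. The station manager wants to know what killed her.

Where would you look first? Most of you would hunt for a wound that bled, but that tissue may already be inside a bird. Look in her mouth. She may have bitten her attacker, and a mouthful of feathers can outlast the wounds.

Before you move her head, write down whether the jaws are closed. Open them and check teeth, cheeks, tongue and throat. Photograph any feather, take it with clean forceps and give it its own dry envelope. Have it identified, because it could be a raven's.

Now swab the wound edges for DNA and skin her front end. You want talon punctures ringed with hemorrhage on the back of the neck and shoulders, so turn over every loose flap. Does her whole skull clear the eagle? It does not. Do the ribs convict the wolverine? No, eagles sever ribs as they eat.

If talon wounds bled, write eagle predation. If you have eagle feathers in the mouth and no sign of another killer, write probable. With feeding marks only, write undetermined. This rule has very little testing behind it, so check the snow and the cameras too.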